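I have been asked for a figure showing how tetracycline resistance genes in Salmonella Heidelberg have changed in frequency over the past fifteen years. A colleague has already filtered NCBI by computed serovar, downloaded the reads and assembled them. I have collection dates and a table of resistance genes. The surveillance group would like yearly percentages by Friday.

Every percentage depends on my denominator really being Heidelberg. It is tempting to skip SeqSero2 because NCBI already ran it, but a local run can disagree on several percent of genomes, largely in favour of one other serovar. If that relative carries different genes and is concentrated in a few years, I could plot a false trend. I can't assume that rate holds for Heidelberg, so I'll count.

I'll put fresh SeqSero2, SISTR and read-based bettercallsal calls beside the stored ones, park likely mixtures, and see which antigen separates the remaining conflicts.

Could SISTR's cgMLST name decide them? No, it borrows the nearest reference's name, so a relative with another flagellin could still come back as Heidelberg. I need a fliC, fljB or rfb tree, whichever is disputed, with references for both serovars and my uncontested genomes. I also need separate clusterings of allele profiles and gene content.

Where these all back the local calls, I'll drop the group. Groups supported only by genome similarity stay unresolved, and I'll draw the trend both ways.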